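Anyone screening bacteria on agar containing levan, a fructose polymer, would assume that digestion makes a clear halo. Yet I read that active clones can make a cloudy one. Clearing probably takes more extensive cutting, so picking only clear zones loses working enzymes.

Phage workers meet something similar. A visible plaque needs round after round of infection spreading through agar, and a phage can multiply in a bacterium without managing that. Counting progeny in broth recovers the overlooked hosts. Both screens ask a process to go further than the question requires.

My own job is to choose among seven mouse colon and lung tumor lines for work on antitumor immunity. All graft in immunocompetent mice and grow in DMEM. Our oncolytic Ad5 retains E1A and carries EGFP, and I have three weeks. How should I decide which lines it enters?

Waiting for green or dying cells would be like waiting for clearing or plaques. Infection could begin and stall, and my shortlist would come out too short. I can't borrow the broth remedy, though, since entry needn't yield progeny either.

E1A should decide, because a mouse line can express it, raise MHC I and CD80, and respond in vivo without fluorescence or killing. I'll blot 24 and 48 hours after giving 0, 10, 100 and 1,000 PFU per cell, including an immediately washed sample. I'll reject only lines lacking E1A at the top dose while a permissive human control shows it.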